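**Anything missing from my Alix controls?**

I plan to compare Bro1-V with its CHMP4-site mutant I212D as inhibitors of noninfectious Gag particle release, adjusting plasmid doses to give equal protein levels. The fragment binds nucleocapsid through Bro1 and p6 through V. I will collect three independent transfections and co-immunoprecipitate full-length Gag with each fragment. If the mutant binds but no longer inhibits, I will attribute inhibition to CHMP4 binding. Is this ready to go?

**Best answer.** Most people would ask whether the mutant is simply less abundant, but you are equalising protein levels.

My concern is that your binding control can succeed in two ways. If you measure only the end result, an intact route can stand in for a broken one. People imaging Golgi export meet this when they disable a sorting factor and cargo leaves anyway, through tubules that bypass sorting.

Your bypass is p6. It can bring down Gag whatever has happened at the nucleocapsid, and it is dispensable for inhibition. You would be vouching for the mutant with the wrong interaction.

In fact, Bro1-V I212D binds full-length Gag but shows no detectable binding to Gag lacking p6. Its failure to inhibit could therefore come from losing the nucleocapsid contact.

Add Gag without p6 and Gag without nucleocapsid, and test both fragments against each. Use your actual Bro1-V constructs, because the same mutation spares Gag binding in isolated Bro1. With the expected pattern, write: "I212D relieved inhibition but disrupted both CHMP4 binding and the nucleocapsid contact, so either or both may be required."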